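A default test setting flatters whatever happens to work well at that setting. Today's reading offered a drug dispersed in an acid-resistant polymer. It releases nicely in standard simulated intestinal fluid, but fed monkeys can have more acidic intestines, where the polymer hardly dissolves and the drug probably crystallizes. Release has to be checked across the animal's range before absorption is predicted.

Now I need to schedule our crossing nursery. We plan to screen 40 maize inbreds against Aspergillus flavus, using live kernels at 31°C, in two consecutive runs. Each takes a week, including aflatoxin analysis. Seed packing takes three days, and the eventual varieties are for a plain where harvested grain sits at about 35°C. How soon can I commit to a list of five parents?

The date depends on whether a ranking made at one point holds where the material will be used. With candidates of differing tolerance, it may not. My 31°C is the standard fluid, and the hot grain heap is the monkey's gut. Committing after two weeks could waste a season of crosses on overrated lines. Unlike the polymer's solubility, though, the relevant property here is poorly understood, so I can't guess which lines are vulnerable.

What is known, from limited material, is that a line resistant at 31°C can carry as much aflatoxin as a susceptible one at 35°C. Heat probably disables its defences while sparing the fungus. I'll therefore allow four weeks before packing. The first two will give ten finalists, and the next two will test them, with checks, in triplicate at 31°C and 35°C concurrently. I'll list the five whose higher mean is lowest, or request new germplasm if all fail hot.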